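A number that responds to two things can't tell me which of them changed. I met this twice in today's reading.

A lysosomal dye might be expected to report stress in drug-treated balls of tumour cells. Its total fluorescence actually follows the amount of living tissue, so large untreated balls outshine small arrested ones and would be ranked as more stressed.

An MRI index of water movement along brain vessels also picks up nerve fibres running the same way. Brains with more such fibres in the measured region score higher, although the standard maps make that region look uncontaminated.

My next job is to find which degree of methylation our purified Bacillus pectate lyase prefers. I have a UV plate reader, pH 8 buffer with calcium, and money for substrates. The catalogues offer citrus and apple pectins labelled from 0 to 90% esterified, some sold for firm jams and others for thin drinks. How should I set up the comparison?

These products were made for different purposes, so other properties will vary along with the one I want, and any that lifts the reading will borrow its name. Chain length is my likely equivalent of tissue bulk or stray fibres. Lyases tend to be quicker on short pectins, though that is only a correlation. One fragmented product could put my apparent optimum at whatever methylation it happens to have.

Since length can outweigh methylation as a predictor, I'll buy about fifteen pectins, including different products of similar esterification. I'll measure their methylation myself and size them by size-exclusion chromatography. Provided those two aren't closely correlated, I'll fit rate against standardised size, methylation and its square, leaving out each product in turn.

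One concentration won't do, either. Methylation often affects Km much more than Vmax, so rankings can flatten or flip. I'll titrate three long, size-matched pectins from 0.01 to 2 mg/mL, and claim a preference only if kinetics and regression agree.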